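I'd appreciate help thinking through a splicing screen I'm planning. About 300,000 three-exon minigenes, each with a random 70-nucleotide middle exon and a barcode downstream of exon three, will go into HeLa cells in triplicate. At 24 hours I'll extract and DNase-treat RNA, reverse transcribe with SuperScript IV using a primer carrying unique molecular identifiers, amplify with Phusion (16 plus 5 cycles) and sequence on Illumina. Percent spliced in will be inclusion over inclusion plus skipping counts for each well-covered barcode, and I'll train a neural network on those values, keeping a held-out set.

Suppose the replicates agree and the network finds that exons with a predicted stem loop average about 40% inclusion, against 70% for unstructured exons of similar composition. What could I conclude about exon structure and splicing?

Let's follow both isoforms through the tubes. Only the included one carries the random exon, so anything that disfavours hairpins could look like skipping. How much loss would we need? Inclusion of 70% is odds of 2.3, and 40% is odds of 0.67, so we'd have to lose about 70% of the structured included molecules, beyond any general length bias.

Extraction and DNase shouldn't discriminate against a short hairpin within a much longer RNA. Reverse transcription is the best candidate, since a stalled cDNA never gets counted. But SuperScript IV is processive and works at 50 to 55 °C, and random 70-mers mostly form short, imperfect stems that it reads through. Rare, very stable GC-rich stems might cause trouble, but hardly a 3.5-fold loss across the class. Guanine-poor, unstructured stretches offer no particular obstacle, and losing them would shrink our gap anyway.

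Phusion's denaturation step melts these hairpins, and counting unique molecular identifiers removes most remaining amplification and sequencing bias. The extra 70 nucleotides cost both exon classes about equally.

Within the cell, we should ask whether the stems carry different splicing motifs or stop codons that trigger decay. Similar composition makes a large imbalance unlikely, though it doesn't guarantee identical motifs, and we can match on both in the existing data.

So, provided the gap holds in the held-out exons, we can reasonably conclude that predicted stem loops are associated with substantially more skipping in this reporter in HeLa cells, most likely through a real effect on splicing. Hiding enhancers or splice sites is a plausible mechanism that the screen doesn't establish. To show that pairing itself is responsible, we'd take a few exons, disrupt each arm of the stem separately, then combine the mutations to restore pairing. Inclusion should rise and then fall again.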